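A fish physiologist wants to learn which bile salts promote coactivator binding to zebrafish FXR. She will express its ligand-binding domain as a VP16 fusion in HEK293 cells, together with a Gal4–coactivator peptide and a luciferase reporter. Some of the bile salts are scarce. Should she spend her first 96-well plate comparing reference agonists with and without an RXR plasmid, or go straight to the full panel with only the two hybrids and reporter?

Start from what produces light. Gal4 holds the peptide on the reporter, and transcription rises when FXR brings VP16 to it. Gal4 thus replaces the receptor's DNA binding, but nothing RXR might contribute to recruitment.

It follows that a dark well could mean either an inactive ligand or insufficient RXR. The latter occurs with FXR in HeLa cells, where weaker bile acids at 10 μM give an SRC1 signal only with added RXR. For zebrafish FXR in HEK293 cells, it is a risk to check.

Separating the two readings requires varying RXR alone. Use 5 ng per hybrid and 50 ng pG5luc per well, with unfused RXR or matching filler DNA. Guess 5 ng RXR initially, then titrate to the minimum that works. In each condition, test vehicle and strong and weaker agonists, and calculate:

fold response = ligand signal ÷ matching vehicle signal.

Since the denominator can move, compare baselines too. Since added signal might bypass FXR, include empty VP16 with RXR.

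She should therefore run the comparison first. Similar responses let her omit RXR. If FXR-dependent responses need it, she should fix its dose and report recruitment in its presence.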